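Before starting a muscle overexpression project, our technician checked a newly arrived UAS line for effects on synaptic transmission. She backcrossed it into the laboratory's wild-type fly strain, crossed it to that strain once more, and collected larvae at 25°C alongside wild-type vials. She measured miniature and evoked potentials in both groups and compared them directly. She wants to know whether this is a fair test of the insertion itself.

On review, it is a fair test. The thing to check in a muscle expression project is whether one group carries Gal4 while the other lacks it. Muscle drivers can make miniatures smaller and release greater even with nothing to drive, particularly in warm-reared larvae, so a wild-type comparison would mix those effects with the transgene's.

Her cross brings in no driver. The groups differ by the UAS insertion, and both developed at a moderate temperature. Wild type is exactly the reference needed to detect leaky expression or disruption at the insertion site.

She can proceed by dividing each junction's mean evoked potential by its mean miniature potential, then comparing quantal size, evoked amplitude, and quantal content between groups. Confidence intervals will show how large an effect she can exclude. If they rule out differences that would matter to the project, the line is fit to use. A heterozygous driver control becomes necessary later, when she crosses the line to Gal4.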